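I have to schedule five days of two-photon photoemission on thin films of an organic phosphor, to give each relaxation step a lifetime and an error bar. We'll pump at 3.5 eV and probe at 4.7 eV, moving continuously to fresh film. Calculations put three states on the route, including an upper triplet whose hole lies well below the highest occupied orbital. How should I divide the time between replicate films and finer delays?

Cumulative beam damage is the usual fear with organic films, but we'll always be on fresh material. I'm less comfortable that both uses of the time assume one method sees every kind of state. When a method excludes one form, each repeat excludes it again. Detergent agarose gels can make different protein samples look alike, since they destroy fragile assemblies and barely resolve small ones, and more gels won't expose the difference.

My excluded form could be the upper triplet. Photoemission should leave its deep hole intact, so the final cation may cost more than 4.7 eV to reach. I'd get tight error bars on a scheme that is a step short and too fast. This explanation is an inference even for isolated molecules, so in a film I can only suspect it.

The schedule has to wait until I know whether a long-lived state could go unseen. I'll estimate each state's electron energy as 4.7 eV minus the gap to its correlated cation, allowing for the film environment and treating triplets without low singlet counterparts separately. I'll also run transient absorption on a matching film at 3.5 eV, looking for paired decays and rises. If any estimate is marginal or negative, the first days go to an extreme-ultraviolet probe. Then I'll place delays around the steps found and spend what remains on replicates.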